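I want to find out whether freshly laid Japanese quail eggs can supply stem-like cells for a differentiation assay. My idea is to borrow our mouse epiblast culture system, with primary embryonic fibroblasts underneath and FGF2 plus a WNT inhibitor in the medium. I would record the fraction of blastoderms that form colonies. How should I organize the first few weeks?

A quick run on primary fibroblasts could make me write off quail when I had only picked a poor feeder. With stage X Rugao yellow chicken cells in FGF2 and WNT inhibitors, about one embryo in ten gives colonies on those feeders, whereas most or all do on the STO line. The reason is unknown, and quail may differ, so I need both feeders in my first experiment.

I'll obtain STO, treat both types with 10 µg/mL mitomycin C for two hours, freeze them, and thaw them onto 0.1% gelatin a day ahead at equal live density. Pooling spare blastoderms will remove differences between embryos. Each well gets one embryo's worth in the chicken recipe: avian knockout serum replacement medium, 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2.

I'll score after two to three days. If both fail, I'll examine feeder preparation, medium, embryos and handling. If both work, our fibroblasts will do, and if one clearly wins, I'll use it. Since the chicken cultures last about six passages, I'll schedule my assay early.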